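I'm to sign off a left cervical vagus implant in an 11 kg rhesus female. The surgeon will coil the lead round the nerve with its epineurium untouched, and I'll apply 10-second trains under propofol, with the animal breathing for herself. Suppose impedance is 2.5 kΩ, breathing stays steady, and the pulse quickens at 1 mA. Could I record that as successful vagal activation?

A broken lead would be most people's first thought on seeing unchanged breathing, but that impedance argues against it.

What bothers me is accepting any response as proof of hitting the target. An electrode around an unexamined bundle can excite a bystander, and the bystander's effect may be the only one visible.

A quicker pulse points towards sympathetic fibres, while my trains would end before vagal slowing of breathing begins, at about 15 seconds. I could be approving a mixed implant.

The rhesus sympathetic trunk can hug the vagus or fuse with it, so an untouched epineurium may enclose both and reverse the cardiac effect. That reversal is thinly documented, but enough to withhold my signature. I'll ask for the trunk to be separated first, opening any shared layer and sparing fascicles. Then I'll use 30-second trains, and sign for reproducible respiratory slowing above 20% with little change in pulse. Any tachycardia sends us back to inspect the coils.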